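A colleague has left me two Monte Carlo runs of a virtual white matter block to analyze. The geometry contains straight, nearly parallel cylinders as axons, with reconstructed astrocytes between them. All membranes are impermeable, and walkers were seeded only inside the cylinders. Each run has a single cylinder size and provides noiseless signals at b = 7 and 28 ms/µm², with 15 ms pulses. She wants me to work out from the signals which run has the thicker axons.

Seeing astrocytes makes me ask what a larger fitted radius would mean. When water in thick glial processes contributes signal, it can push up the spherical-mean radius and, usually less, the spherical-variance radius, even though somas cancel from the latter. In that setting I would calculate both and look for a systematic gap before saying anything about axons.

Here, though, every walker starts in a cylinder and cannot leave. The astrocytes are empty and contribute nothing. The signal comes from one axonal compartment by construction, so hunting for a second would not help answer her question.

I will do the ordinary spherical-mean fit. For each shell I average over directions, divide by the unweighted signal and multiply by √b to get y. Then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with the lower shell first. In κ = 7γ²G²δ/(48D₀), the gyromagnetic ratio, gradient amplitude, pulse duration and free diffusivity all come from her configuration file. Provided δ comfortably exceeds r²/D₀, I can tell her that the run with the larger estimate has the thicker axons.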